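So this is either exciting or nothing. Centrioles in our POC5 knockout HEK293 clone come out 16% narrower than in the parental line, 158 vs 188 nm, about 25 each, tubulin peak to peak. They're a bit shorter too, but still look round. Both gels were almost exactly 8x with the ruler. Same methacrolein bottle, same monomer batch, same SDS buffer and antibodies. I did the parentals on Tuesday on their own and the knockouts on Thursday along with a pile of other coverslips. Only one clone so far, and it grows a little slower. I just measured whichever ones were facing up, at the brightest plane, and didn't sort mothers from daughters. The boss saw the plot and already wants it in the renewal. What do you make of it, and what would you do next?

I'd suspect a preparation difference first, especially time in methacrolein, and wouldn't put the 16% in the renewal yet. Genotype is completely confounded with day, so you have one preparation per group. The ruler doesn't settle it, because centrioles can underexpand inside a fully expanded gel. A local factor of 6.7 instead of 8 would give exactly your result, including shorter but still round barrels.

How long did Thursday's coverslips really sit in methacrolein? As a separate step at 0.1% and 37 °C, it needs about 7 to 10 minutes. Drifting to 20 could account for your whole gap, probably through overfixation. The pile could also have meant longer in fixative, or cooler SDS in a crowded block. Next comes sampling: procentrioles are narrower and shorter, width varies along the barrel, and a slower clone may have a different age mix. A real effect, from POC5 loss or a clonal quirk, comes third. POC5 is an inner scaffold protein needed for distal elongation, so shorter is plausible, but I'd expect a weakened scaffold to give splayed or irregular walls rather than a neatly smaller barrel.

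Start with the existing gels. Remeasure only centrioles bearing a procentriole, at the proximal end, and get lengths from side views. If length and width are both down about 16%, underexpansion is likely. A normal proximal width with changes confined to the central or distal region, where POC5 acts, would be much more interesting.

The deciding experiment is to mix both lines on one coverslip and identify them by POC5 staining, or by labelling one beforehand. Time fixation, anchor for 8 minutes and wash promptly, staggering coverslips so that none waits. Mark mothers with CEP164, and measure proximal, central and distal widths with the genotype channel hidden. Aim for 25 mothers per genotype in each of three independent preparations, and compare preparation means. If the gap vanishes, it was preparation or sampling. If it holds, get a second clone or a rescue, then check by EM, since losing a scaffold could itself change how centrioles expand.

Tell your boss that the first mixed gel should take about a week. If the renewal can't wait, say that you have a knockout clone and are characterising its centriole architecture.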